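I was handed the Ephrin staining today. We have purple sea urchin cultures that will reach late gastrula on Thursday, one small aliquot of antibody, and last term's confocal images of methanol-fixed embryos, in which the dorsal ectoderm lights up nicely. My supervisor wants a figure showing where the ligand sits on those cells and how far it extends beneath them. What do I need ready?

Those attractive images can't guide me. Most Ephrin signal belongs to basal cytonemes, which methanol destroys while leaving the right tissue stained. Seawater formaldehyde would do the same, and I could miss 15 µm of reach.

So I need fresh PEM fixative to hold the cytoskeleton together. I'll start with 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂ and 4% formaldehyde at pH 6.8, pull off the seawater, and give the embryos 20 minutes in it. Since that recipe is generic, I'll look for long projections with phalloidin before thawing my aliquot.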